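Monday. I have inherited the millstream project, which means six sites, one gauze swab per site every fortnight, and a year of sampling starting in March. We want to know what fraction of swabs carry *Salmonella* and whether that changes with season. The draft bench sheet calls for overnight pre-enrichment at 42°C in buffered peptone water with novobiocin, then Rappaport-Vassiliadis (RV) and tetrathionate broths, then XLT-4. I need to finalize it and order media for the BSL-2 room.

What would a negative mean on this sheet? It would only mean that nothing came through the broths. Both can fail while the pre-enrichment still holds culturable *Salmonella*, and a few months of that would look like a seasonal disappearance. Stress from the water might be responsible, though that is unproven, so our healthy control strain offers little reassurance.

I will order a third XLT-4 plate per swab and streak it straight from the pre-enrichment on transfer day. All plates go at 37°C, with readings at 24 and 48 hours. I will purify up to three suspect colonies and confirm them by PCR. Any confirmed isolate makes the swab positive, while "not detected" requires all three routes to be negative.

This has to start in March, because adding it later could manufacture a trend. The broths stay too.

The supporting evidence is narrow, and our gain may depend on incubation temperatures. I will therefore log each route and calculate, monthly, the positives missed by both broths divided by all positives.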